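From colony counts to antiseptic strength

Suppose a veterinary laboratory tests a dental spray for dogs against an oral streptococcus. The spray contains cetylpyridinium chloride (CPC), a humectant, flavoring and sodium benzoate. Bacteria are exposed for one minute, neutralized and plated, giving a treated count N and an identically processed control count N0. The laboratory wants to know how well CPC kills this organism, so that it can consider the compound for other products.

The counts give L = log10(N0 / N). Killing depends on the surfactant available to membranes, whereas the label states the total. Benzoate probably draws CPC into micelles, lowering the available share.

Write L(spray) = L(CPC) + D, where D is the net effect of the excipients. Excipients that kill nothing can still make D negative, and each lost log means ten times more survivors. Replication sharpens the sum without separating its terms, so L(CPC) requires its own measurement.

Therefore, test pure CPC beside the spray at matched concentration, pH, soil and time, verifying neutralization and recovery. Add each suspect back, starting with aromatic or hydrophobic anions. If L(CPC + suspect) − L(CPC) is negative beyond replicate variation, that ingredient antagonizes CPC. If both plates are blank, the difference is unknown, so shorten the exposure. A rebuilt mixture that fails to match the spray suggests other interactions or a different CPC content.

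The limited benzoate evidence used here is viral, so D must be measured for this bacterium. Until then, L describes the spray and may considerably understate CPC.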